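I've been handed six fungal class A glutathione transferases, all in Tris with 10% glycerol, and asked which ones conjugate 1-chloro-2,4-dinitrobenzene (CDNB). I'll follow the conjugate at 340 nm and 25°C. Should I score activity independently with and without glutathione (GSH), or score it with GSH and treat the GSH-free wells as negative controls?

The second option tests a mixed family under one condition, which can hide members that work better under another. That happens when these enzymes cleave 4-methylumbelliferyl acetate: they manage it slowly alone, and GSH speeds some while silencing others. Calling the GSH-free wells negative controls then throws away real activity, and a useful reporter of ligand binding.

But that requires a reaction that can proceed without GSH. Ester hydrolysis can, using water. My product is made by joining GSH to CDNB, so no isoform can form it when GSH is missing.

I'll take the second option. I'll use the customary 1 mM each of GSH and CDNB at pH 6.5, subtract the enzyme-free rate, and report initial rates per milligram of protein. The GSH-free wells will serve as ordinary negative controls.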